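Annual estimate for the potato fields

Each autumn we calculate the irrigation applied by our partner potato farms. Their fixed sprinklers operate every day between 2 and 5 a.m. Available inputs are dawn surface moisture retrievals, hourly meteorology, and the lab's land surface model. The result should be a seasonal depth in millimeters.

Most newcomers first fit a constant rate, which can overshoot by half despite excellent weekly correlation.

1. Simulate equal water continuously and from 2 to 5 a.m., because pulses can raise average moisture as well as change its daily cycle.
2. Vary the total to obtain S = Δmoisture/Δirrigation, and divide the dawn moisture difference by S. This approximates the error; even 0.01 cm³/cm³ can mean 20% or more.
3. Fit amounts using the real hours, so extra water need not compensate for timing.
4. Check seasonal bias against synthetic truths, since other labs' findings vary.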